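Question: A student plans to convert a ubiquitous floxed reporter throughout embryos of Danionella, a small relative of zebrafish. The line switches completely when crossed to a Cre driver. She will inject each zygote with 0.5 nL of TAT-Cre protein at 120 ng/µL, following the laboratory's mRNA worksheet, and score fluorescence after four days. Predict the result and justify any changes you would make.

Model answer: Faulty loxP sites would be the obvious concern, but complete switching in the driver cross rules them out. The more important point is that a recipe for a template is being applied to its product. A template is used many times over, so a little supplies a lot of enzyme. Enzyme delivered directly has no such multiplication, and probably has to be given in larger amounts.

The student will deliver 60 pg. In zebrafish this lies within the range that gives no visible recombination, so the likely result is healthy larvae retaining their original colour. That remains an extrapolation between species, but a negative result would not show that TAT-Cre is inactive in Danionella.

She should work around the zebrafish dose of 1 ng, at which about two thirds of carriers are healthy and fully converted. Too little is the greater danger there, as 0.5 ng gives mainly mosaics, while clear toxicity is expected at 10 ng. At her volume, loading 1, 2, 4 and 10 µg/µL would test 0.5, 1, 2 and 5 ng. She should include mock-injected siblings and select the dose producing the most healthy larvae with no original colour left.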